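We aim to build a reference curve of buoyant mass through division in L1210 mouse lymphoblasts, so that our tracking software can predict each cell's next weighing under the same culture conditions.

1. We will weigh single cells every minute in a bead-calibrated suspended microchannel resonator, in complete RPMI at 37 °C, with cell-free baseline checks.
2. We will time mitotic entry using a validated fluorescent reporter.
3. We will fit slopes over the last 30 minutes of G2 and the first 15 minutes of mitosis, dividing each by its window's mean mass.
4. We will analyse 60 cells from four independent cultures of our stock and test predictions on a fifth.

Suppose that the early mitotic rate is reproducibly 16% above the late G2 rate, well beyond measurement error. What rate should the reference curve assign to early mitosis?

A 16% rise at mitotic entry could look suspicious, since cells are often assumed to slow their growth as they divide. That assumption is no measurement of these cells, though, so I ask whether anything in the outline could produce the rise falsely.

My first thought is mitotic swelling. The resonator measures mass in excess of the displaced medium, and water has almost the same density as RPMI, so water uptake contributes very little. Rounding does not change buoyant mass either. Even if a shift in composition contributed, the software has to predict the next weighing, and that shift would belong in the prediction. I would need to separate these contributions only if the claim were about protein synthesis.

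Next I wonder whether the mitotic cells gain mass faster simply because they are larger. Each slope is divided by its own window's mean mass, which accounts for that, and growth of a few percent between the windows could not explain 16% anyway. The shorter mitotic window gives a noisier slope, but the difference is stipulated to be reproducible and well beyond error. Bead calibration and cell-free baselines address scale and drift, and I would not expect drift to line up with mitotic entry across four cultures. The validated reporter also sets the boundary independently of the mass trace, so the windows have not been chosen to fit a bend in it.

That leaves whether the result applies where it will be used. The curve is for the same stock, under the same conditions, with the same measured quantity, and the fifth culture tests that transfer directly. I find nothing here that justifies flattening the rise or substituting a conventional pause.

I am confident the outline can go ahead as written. For the first 15 minutes of mitosis, I would assign the measured rate per unit mass, 1.16 times the late G2 value, which the software multiplies by the cell's current buoyant mass to predict its gain.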